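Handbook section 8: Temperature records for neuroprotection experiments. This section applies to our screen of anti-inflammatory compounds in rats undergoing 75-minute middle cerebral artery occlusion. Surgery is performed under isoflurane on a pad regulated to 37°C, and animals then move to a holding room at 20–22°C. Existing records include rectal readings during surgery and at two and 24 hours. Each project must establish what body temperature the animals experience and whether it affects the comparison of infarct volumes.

Most people would point to the pad record and a normal two-hour reading. Both can look fine in a rat that cooled substantially in between. Isoflurane opens skin vessels and reduces heat production, and temperature control can lag well behind waking. In our holding room, expect unwarmed rats, including vehicle controls, to lose 2–3°C, bottom out around 45 minutes after waking, and rewarm over a few hours.

1. Pilot the recovery conditions in sham and stroke rats, with implanted loggers sampling about every five minutes. The expected dip rests on limited evidence from hypertensive rats without stroke, so its size in ours needs measuring.
2. Record air temperature beside the cages, because the surroundings strongly influence heat loss once the pad is gone.
3. Place each recovery cage half over a 37°C mat for about six hours. This is the main protection against cooling, and the unheated half lets the rat choose its position.
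4. Look for fever in the traces before assuming it. It can occur when ischemia reaches the hypothalamus, which depends on filament design and occlusion time. Even warmed stroke rats may stay around 37–38°C.
5. Set a threshold in advance, such as 36°C, and compare each rat's minimum, time to minimum, and time below threshold across treatments. Averaged curves understate the dip because animals reach it at different times.
6. Check absolute temperatures too, because groups that match may all be hypothermic.
7. Keep logging through 24 hours and extend warming if needed. An occasional rat falls below 35°C after the mat is removed.
8. Confirm any benefit under measured normothermia. Cooling protects the brain and might enhance a compound's effect even when all groups cool equally, although this is an unproven explanation for conflicting drug results.

Repeat the pilot whenever the strain, anesthetic, filament or room changes.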